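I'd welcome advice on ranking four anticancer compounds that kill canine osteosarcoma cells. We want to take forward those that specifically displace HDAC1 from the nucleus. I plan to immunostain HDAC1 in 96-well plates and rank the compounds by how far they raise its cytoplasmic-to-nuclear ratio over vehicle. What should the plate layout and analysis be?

Make room for a paralog, such as HDAC2, under all four compounds. A compound that empties the nucleus of many proteins could top your present ranking. Among nuclear receptors, release can be selective in one death setting and shared with a paralog in another. That hasn't been established for HDACs, so let the plate answer it.

First confirm that your antibodies distinguish the two proteins and that both are nuclear in untreated osteosarcoma cells. Then give vehicle and each compound paired wells, one for each stain. Keep the cell batch, labeling procedure and fixation times matched, with several times before membrane rupture.

Calculate each protein's change from its own vehicle value, and sort the compounds before ranking them. For any that move both proteins, follow up with an inert nuclear reporter: its exit would hint at leakage or transport failure, and its staying would hint at joint regulation. For any that move neither, confirm activity and look later.

Rank the compounds that shift HDAC1 while HDAC2 stays nuclear, and advance the best as selective relative to HDAC2 in these cells.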